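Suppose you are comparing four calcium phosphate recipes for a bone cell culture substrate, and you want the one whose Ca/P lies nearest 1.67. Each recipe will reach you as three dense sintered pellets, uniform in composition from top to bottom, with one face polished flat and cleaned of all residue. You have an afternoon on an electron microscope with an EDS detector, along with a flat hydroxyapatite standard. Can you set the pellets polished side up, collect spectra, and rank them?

Before answering, recall when a ranking like this goes wrong. Calcium phosphate coatings anodized onto titanium can read several tenths higher in Ca/P face-on than in polished cross-section. Choose the face-on value nearest 1.67 there, and you may throw out the coating that is mostly hydroxyapatite. The spectra might be blending different depths, or there might be calcium-rich residue that polishing takes away. That question is unsettled, but we rank those coatings on sections.

Now look at what you have. These pellets are the same at every depth, so blending depths changes nothing. They are already polished and free of residue. Cutting one open would only expose another face like the one in front of you. So yes, measure them as planned.

First, mount the pellets and the standard level. These ceramics are insulators, so give them all the same thin carbon coat and a conductive path to the stub.

Second, choose one beam voltage, say 12 kV, and hold the working distance and acquisition settings constant.

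Third, measure the standard. If its atomic Ca/P is far from 1.67, recalibrate before going on.

Fourth, collect spectra from several well-separated areas on each pellet. For each area, divide the atomic percentage of calcium by the atomic percentage of phosphorus. Make sure the software isn't giving you weight percentages.

Fifth, average the areas within each pellet, and calculate each recipe's mean and scatter across its three pellets. Rank the recipes by their distance from 1.67, treating differences within the scatter as ties.

If you later want to call the material hydroxyapatite, confirm that by X-ray diffraction, because a ratio does not identify a phase. For today's question, leave the pellets whole and choose the recipe whose calibrated face-on ratio is nearest 1.67.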